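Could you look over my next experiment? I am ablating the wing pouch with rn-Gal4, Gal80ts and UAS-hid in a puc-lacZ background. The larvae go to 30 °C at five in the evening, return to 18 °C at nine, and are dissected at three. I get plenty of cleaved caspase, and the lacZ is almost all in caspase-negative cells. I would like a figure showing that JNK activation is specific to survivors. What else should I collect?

Collect discs from a shorter pulse before making that claim. After 16 hours of induction plus recovery, dying cells can have lost their reporter, probably through apoptosis itself. You could get this picture even if they had all activated JNK.

1. Shift larvae from 18 °C to 30 °C at eight in the morning, return them at two, and dissect at eight that evening. You may kill fewer cells, but the reporter should be visible in both populations.
2. Fix some at two for comparison. Expect little induction then, because the reporter trails caspase by hours. Also shift larvae lacking hid alongside the others.
3. If the evening discs have caspase but baseline lacZ, lengthen recovery. If death remains heavy and only survivors stain, shorten the pulse further.
4. Add UAS-GFP and score it separately from caspase, since survivors within the domain may be reacting to their own Hid.

These timings rest on qualitative imaging with ptc-Gal4, so check your driver at 0, 6, 12 and 24 hours of recovery.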